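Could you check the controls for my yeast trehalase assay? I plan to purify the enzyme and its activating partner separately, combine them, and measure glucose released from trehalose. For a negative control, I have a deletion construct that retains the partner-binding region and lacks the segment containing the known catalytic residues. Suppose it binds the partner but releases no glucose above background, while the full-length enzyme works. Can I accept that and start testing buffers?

Yes. An inactive truncation needs a second look when it still has its catalytic residues. The tailless ExoS catalytic domain made in E. coli, for instance, binds 14-3-3β without becoming active on mixing, but works when the two are co-expressed. Your deletion removes the catalytic residues themselves. Making it alongside its partner cannot replace an active site, so its inactivity is just what you should expect.

I would set up the assay this way.

1. Purify the deletion and the full-length trehalase by the same procedure.
2. Use equal molar concentrations, and give both the same excess of partner.
3. Run a trehalose-only blank and a reaction containing partner and trehalose without enzyme.
4. Follow glucose over time, subtract the blank, and compare slopes over the linear interval.
5. Carry the deletion and the blank through each buffer condition, so that each has its own background reading.

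With the deletion at background and the full-length enzyme active, accept the negative control and move on to your buffers using mixed proteins.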